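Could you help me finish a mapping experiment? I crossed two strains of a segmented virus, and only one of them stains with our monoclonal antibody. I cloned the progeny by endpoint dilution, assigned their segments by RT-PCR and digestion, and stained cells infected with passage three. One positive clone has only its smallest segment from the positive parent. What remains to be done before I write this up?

Start by sequencing passage three and both parental stocks across every segment. Endpoint dilution sometimes delivers several particles, and digests can miss a second parental version abundant enough to show in Sanger traces. Look for overlapping peaks at several positions where the parents differ, and list any new mutations.

Next, pick fresh plaques, then genotype and stain several subclones. Disagreement suggests a mixture. Include independent and reciprocal reassortants, because siblings share mutations. Claim the segment once staining consistently follows it, and describe it as a candidate until then.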